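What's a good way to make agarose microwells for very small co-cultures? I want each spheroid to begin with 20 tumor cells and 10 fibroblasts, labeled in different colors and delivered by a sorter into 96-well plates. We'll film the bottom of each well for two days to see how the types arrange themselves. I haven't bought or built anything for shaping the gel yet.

With so few cells, nearly all must reach the meeting point, and your camera won't see the route. That makes wall texture important. A soft solid can rip when a rigid form is removed, leaving crevices that hold particles with no chemical attachment at all.

Five fibroblasts caught above your focal plane would halve that population. The remainder could still cluster nicely, and you would attribute their arrangement to a 2:1 mixture that never existed.

Mold-cast agarose can strand 10–50% of what you seed, the majority for longer than your film. The range is only a rough guide, but paying for a polished or coated mold is unlikely to remove the problem. Thirty sorted cells is a best case until you've inspected the walls.

You can avoid demolding by letting the gel set under an air jet. Add 100 µL of 1.5% agarose at 40 °C per well, and center a flat-tipped, 260 µm bore needle 3 mm over the liquid. Apply filtered air at 25 °C and about 10 L/min for 30 seconds. If no proper cavity forms, move closer or raise the flow, and back off if the liquid oscillates.

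Then sort into a few test wells from each batch and focus down from the rim in both colors. Settling should take around five minutes, and stragglers suggest surface defects. When filming starts, subtract any cells outside the aggregate, color by color, to get its actual starting composition.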